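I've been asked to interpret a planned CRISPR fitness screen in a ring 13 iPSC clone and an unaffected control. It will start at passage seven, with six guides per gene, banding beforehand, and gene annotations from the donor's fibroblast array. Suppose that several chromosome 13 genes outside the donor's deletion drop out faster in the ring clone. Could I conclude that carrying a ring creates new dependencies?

That conclusion rests on an inventory taken many cell generations before the experiment. If items can go missing during copying, an old inventory makes the effects of their absence look like some new property of what remains.

My inventory is the fibroblast array, which says that these genes have two copies. But rings can break during division, probably after sister chromatid exchange. Where the ring's copy has gone, one disabling edit does the work of two, so guides against a needed gene could deplete faster. I'd be claiming a general vulnerability of ring cells from one clone's private deletion.

I couldn't draw the conclusion on this plan, then. An iPSC ring can lose long stretches even if the fibroblasts are stable and banding finds it in every cell scored. I need the copy number of the cells actually screened.

I'll reserve DNA from both lines' starting and final harvests for copy-number arrays with SNP probes. For each segment I'll calculate C = 2 × 2^L from the log2 ratio, judging noise and compression against known regions. A hit stays on my list only if its segment fits two copies and remains heterozygous at both harvests.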